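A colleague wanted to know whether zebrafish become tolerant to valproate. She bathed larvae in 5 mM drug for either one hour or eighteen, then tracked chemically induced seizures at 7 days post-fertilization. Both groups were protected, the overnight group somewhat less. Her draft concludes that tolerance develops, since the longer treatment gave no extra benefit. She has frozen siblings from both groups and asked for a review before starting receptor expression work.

The conclusion assumes that the overnight fish contained at least as much drug. However, larvae this old have working livers and kidneys, and internal levels can drop during immersion. Whole-body valproate may reach only 2–3% of the bath at one hour and lose about two thirds of that by morning. Weaker protection could simply reflect less drug. Not every laboratory sees this fall, so she should assay the siblings by LC-MS/MS and compare protection against measured concentrations. The receptor work should wait, and even matched whole-body levels would not prove equal brain exposure.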